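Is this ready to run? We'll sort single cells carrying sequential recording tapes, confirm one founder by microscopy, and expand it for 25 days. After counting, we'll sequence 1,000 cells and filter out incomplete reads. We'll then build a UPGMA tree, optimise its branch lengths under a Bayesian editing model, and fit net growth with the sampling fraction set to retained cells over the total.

Most people would ask whether the culture is truly clonal, but your microscopy covers that. What catches my eye is that two uncertain things enter the fit as certainties. A model can't dispute what it is given, so it distorts something else to match the data. Polymer physicists who assume that a film of long chains can't slide on a nonstick coating can get a handsome fit to its flattening, along with a viscosity several times too low.

For you, the givens are the topology and the sampling fraction, and growth is what yields. Cells clustered in the wrong place probably make the model bunch divisions early, so the clone would seem much faster than it is. Filtering may also make the counted fraction misleading.

I'd change the analysis first. Re-dating a fixed UPGMA topology can more than double growth, and fixing the fraction can bias it enough to imply tenfold too few cells, though both sizes rest on little evidence. Use SciPhy to infer topology and times together, with per-tape editing rates and the origin at 25 days, and budget two weeks. Otherwise, multiply every UPGMA branch by 25 over the root height and fit growth without further dating. Estimate the sampling fraction in either case, and set exp(25r), where r is net growth, beside your final count.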